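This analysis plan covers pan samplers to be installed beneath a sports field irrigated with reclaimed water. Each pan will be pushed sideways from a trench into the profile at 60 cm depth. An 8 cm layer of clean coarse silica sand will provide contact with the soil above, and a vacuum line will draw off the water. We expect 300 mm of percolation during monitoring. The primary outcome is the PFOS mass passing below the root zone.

The contact sand will be unsaturated, so its air-water interfaces could withhold most incoming PFOS from our samples. At roughly 65 mm of drainage per centimetre, breakthrough would require 520 mm, exceeding the 300 mm available. We will therefore omit or redesign the layer to bring the delay below 30 mm. Because this estimate could be wrong severalfold, we will compare PFOS and bromide passage through a spare sampler under unsaturated field flow. On retrieval, any contact material will be extracted with its pore water, and its PFOS added to the collected mass.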